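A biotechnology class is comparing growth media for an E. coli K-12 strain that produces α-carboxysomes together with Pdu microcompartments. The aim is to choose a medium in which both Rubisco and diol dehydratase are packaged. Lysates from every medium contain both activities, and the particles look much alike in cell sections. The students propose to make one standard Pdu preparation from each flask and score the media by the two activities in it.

Question 1. Why could this scoring reject a good medium?

The purification helps decide which particles appear. A Pdu preparation may show no Rubisco activity even when the cells contain loaded carboxysomes. Neither similar size nor shared shell proteins ensures that the two purify together.

Question 2. How should each flask be processed?

Divide it before lysis. Give one share the complete Pdu protocol, with gentle detergent and lysozyme treatment and pelleting at 20,000 × g. Give the other the complete carboxysome protocol, with sonication, pelleting at 47,000 × g and a 10–50% sucrose gradient. Measure both enzymes in both products, blot for both shell types, and confirm integrity by electron microscopy. A compromise protocol is unreliable because the basis of the selection is unknown.

Question 3. What must be checked before the scores are trusted?

Selective recovery is known for this pair in Salmonella and needs verifying in E. coli. The class should purify each single-operon strain by both routes, and look for any absent activity in the fractions normally thrown away.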